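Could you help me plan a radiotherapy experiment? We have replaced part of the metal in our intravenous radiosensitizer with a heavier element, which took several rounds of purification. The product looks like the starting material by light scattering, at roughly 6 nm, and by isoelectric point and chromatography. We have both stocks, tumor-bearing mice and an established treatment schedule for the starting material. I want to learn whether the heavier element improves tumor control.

The customary move is to carry over the established schedule when quality checks agree, but those checks do not measure clearance. Purification may remove the smallest particles. Light scattering weights diameter to the sixth power and can miss an increase of 1–2 nm, although kidney filtration drops steeply around 6–8 nm. You could end up irradiating with the blood still full of sensitizer.

Here is my plan, in which steps 2 and 3 matter most.

1. Compare both stocks in one session by Taylor dispersion analysis with ICP-MS detection. Fit a sum of Gaussians to distinguish particles from fragments. For each component, D = r²t/(24σ²), where r is capillary radius, t is mean elution time and σ² is temporal variance. The diameter is kT/(3πηD), where kT is thermal energy and η is viscosity. Continue even if the sizes agree.

2. Inject each stock at treatment dose in your tumor model. Take at least three animals per stock at the established interval, 1, 4 and 24 hours, and 7 days. Assay every metal in blood, tumor, kidney, liver, spleen and tissues inside the radiation field.

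3. Give each stock its own interval, at which the tumor remains well loaded but blood and adjacent tissue levels have dropped. The tumor maximum alone is a poor guide. If clearance happens between samples, add intermediate times.

4. Compare tissue metal ratios with the injected ratio. Agreement supports stability without proving it. Follow up increased liver uptake with enzymes and histology.

5. If the intervals differ, also compare the stocks at matched intervals. Otherwise, timing and exposure are confounded with the new element.

This advice rests on limited mouse evidence, and size is only the suspected cause of slower clearance. Your time course will show whether your product is affected.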